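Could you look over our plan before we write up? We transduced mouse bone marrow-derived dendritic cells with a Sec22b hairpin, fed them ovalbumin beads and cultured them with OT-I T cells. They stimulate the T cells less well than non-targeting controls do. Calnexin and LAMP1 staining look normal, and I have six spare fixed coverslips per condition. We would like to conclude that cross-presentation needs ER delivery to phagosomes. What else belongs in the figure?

Use those coverslips to stain Sec22b with insulin-regulated aminopeptidase (IRAP) and syntaxin 6. Sec22b shRNA can nearly eliminate the storage endosomes carrying these markers while calnexin and LAMP1 look fine. IRAP loss alone speeds phagosome maturation and impairs cross-presentation, so it could contribute to your OT-I result.

1. Collect unsaturated confocal stacks of at least ten planes, with identical settings for both conditions.
2. Plot each marker's mean intensity against residual Sec22b, one point per cell. Depletion should give strong positive correlations for both, while LAMP1 stays flat.
3. If both fall, pulse fresh cells with ovalbumin beads for 20 minutes and chase for zero or 40 minutes. Measure LAMP1, Rab7 and remaining ovalbumin on isolated phagosomes by flow cytometry. Earlier marker arrival and faster antigen loss resemble IRAP deficiency.
4. Assess ER delivery separately through phagosomal calnexin, ideally including IRAP-knockout cells.

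The evidence for endosome loss involves one hairpin without rescue, so test whether shRNA-resistant Sec22b restores endosomes and presentation. If both markers are normal, this explanation is unlikely.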